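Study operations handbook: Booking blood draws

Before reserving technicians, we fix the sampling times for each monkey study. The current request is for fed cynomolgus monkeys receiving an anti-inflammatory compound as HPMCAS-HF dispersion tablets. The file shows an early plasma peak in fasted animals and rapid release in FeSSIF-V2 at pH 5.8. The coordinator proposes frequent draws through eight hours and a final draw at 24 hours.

1. Hold the booking until release has been checked at lower pH. These animals reportedly have a fed intestinal pH of about 5–6, and success at 5.8 can conceal stalled polymer dissolution at 5.0–5.5.
2. Request five-hour tablet runs at 75 rpm in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, with a crystalline control. Specify a load of at least double each medium's crystalline solubility so that supersaturation can show.
3. Have the leftover solids examined microscopically, because drug can crystallize while the wet polymer remains intact.
4. Divide each concentration by crystalline solubility. Ratios stuck around 1 or less at pH 5.0–5.5, with a control unaffected by pH, warn of lower exposure and a peak many hours late. Crystals add to that concern.
5. Schedule additional draws, for example at 12, 16, 20, 36 and 48 hours, since the proposed overnight gap could miss the peak entirely.
6. Include fasted and crystalline-control periods. This warning rests on little animal evidence, and those periods will test it.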